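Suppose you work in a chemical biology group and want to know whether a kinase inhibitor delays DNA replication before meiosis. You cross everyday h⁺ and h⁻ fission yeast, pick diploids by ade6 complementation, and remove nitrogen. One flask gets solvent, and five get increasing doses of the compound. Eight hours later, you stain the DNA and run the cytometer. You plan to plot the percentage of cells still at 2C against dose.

That plot assumes every cell could have entered meiosis. But diploids made this way include cells expressing just one mating type, which should sit at 2C whatever the dose. Others mate and land in the higher peaks. Your curve could partly describe an effect on mating.

So change the cells before you dose them. Take prototrophic mat1-P and mat1-M parents, both carrying H1Δ17, which stops mating-type switching. Have natMX linked to one allele and hphMX to the other. Mate them on malt extract, streak onto both antibiotics the following day, and start from fresh colonies. Now survival demands both mating-type alleles.

How will you know it worked? Give map3 and mam1 promoter reporters different colors, and look for starved cells along the diagonal. Your solvent control should make spores within a day, without mating. Exclude clumps, use mei3Δ to mark true 2C arrest, and check under the microscope what your 4C cells are doing.

We suspect switching causes the trouble, though that is unproven. The reporters let you see how mixed your own cultures are.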